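"Only neurons are labeled" would be the quick verdict on thin sections of gerbil cochlea given a synapsin-promoter vector soon after birth. Yet I read that most inner hair cells can express it too, possibly because of high local dosing. Such sections barely sample them. Apparently a label can seem specific simply because its other targets went unexamined.

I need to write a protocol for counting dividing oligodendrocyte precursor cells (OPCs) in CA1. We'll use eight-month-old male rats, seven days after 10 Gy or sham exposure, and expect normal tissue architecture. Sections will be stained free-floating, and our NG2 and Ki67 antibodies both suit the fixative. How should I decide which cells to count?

If I let NG2 decide, I'll be relying on a label's reputation without asking what else it marks after treatment. OPCs are my intended neurons, and microglia my unexamined hair cells. I'd credit their division to OPCs and probably exaggerate the response. Sectioning differently helps in the cochlea, but my unwanted cells would already be in view, so I need another identifier.

Dividing microglia can be NG2+ and well branched in undamaged-looking tissue, and become about eight times as numerous under these conditions. I'll therefore stain for the microglial marker Iba1 alongside NG2 and Ki67 in both groups. I'll image at 0.5 µm steps and require labeling around the nucleus, since NG2+ processes often touch microglia. Only nonvascular NG2+/Iba1− cells will qualify as presumptive OPCs, and on spare sections nearly all such cells should express PDGFRα.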